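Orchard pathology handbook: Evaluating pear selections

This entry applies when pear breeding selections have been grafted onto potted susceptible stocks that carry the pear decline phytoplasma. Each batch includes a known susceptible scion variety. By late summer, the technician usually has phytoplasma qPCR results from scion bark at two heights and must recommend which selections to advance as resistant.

1. Mark bark-positive selections as unresolved, whatever the height or Ct. The stock may be supplying phytoplasma through the shared phloem, and qPCR also detects dead cells, so bark alone cannot show multiplication in the scion.
2. Verify infection in each stock, because an unchallenged scion will look resistant.
3. Assay leaf midribs on several dates, excluding stem tissue, which could carry imported DNA into the sample.
4. Graft tip budwood onto healthy susceptible pear and test the recipients' leaves. This shows whether the wood carries anything infectious. Record failed grafts as missing.
5. Finally, prune the scion hard and test its new leaves, because regrowth can draw phloem contents upward.
6. Reject selections with repeatable leaf infection or transmission like the control's. Advance those with negative leaves, recipients, and regrowth, provided the control turns positive in each test. Note any bark signal and keep monitoring.

These steps are adapted from limited citrus evidence. Phytoplasma levels in pear shoots vary seasonally, so use the susceptible variety to check your sampling dates and cutoffs.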